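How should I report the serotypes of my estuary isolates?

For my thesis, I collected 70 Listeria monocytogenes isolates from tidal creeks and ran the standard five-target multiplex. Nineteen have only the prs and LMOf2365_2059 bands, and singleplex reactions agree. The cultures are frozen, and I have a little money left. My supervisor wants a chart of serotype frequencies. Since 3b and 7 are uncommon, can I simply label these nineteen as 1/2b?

Confirm those nineteen by genome relatedness or serology before charting them. Two other groups found in surface water give your pattern: 4b ST782, which has no LMOf2365_1900, and 1/2a strains that shed lmo0737 and acquired LMOf2365_2059. Singleplex and in silico PCR will agree with your gel in either case, because the gene content is real.

If you sequence, use core-genome multilocus sequence typing (MLST) to cluster them with references of known serotype. Lineage II points to 1/2a. Lineage I contains both true 1/2b and ST782, so you also need the clone. If you choose serology, request both full panels, since O antigens distinguish 4b from 1/2b and H antigens distinguish 1/2a from 1/2b. Either result takes priority over the bands.

If money runs short, screen with seven-locus MLST and chart anything unverified as "PCR profile IIb, serotype unconfirmed." Keep profile, serotype and method in separate columns.

The key works for most common clones, and how often it fails in nature is unknown. Report your own rate by dividing the number reassigned by the number you independently checked.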